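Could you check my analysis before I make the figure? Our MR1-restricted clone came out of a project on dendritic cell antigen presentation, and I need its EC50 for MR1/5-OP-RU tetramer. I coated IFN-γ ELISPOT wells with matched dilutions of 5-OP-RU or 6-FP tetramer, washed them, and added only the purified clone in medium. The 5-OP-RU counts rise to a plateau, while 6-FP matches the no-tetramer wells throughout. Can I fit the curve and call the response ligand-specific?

Go ahead with the fit, and treat 6-FP as an ordinary negative control. The time to worry about this control is when soluble tetramer is given to dendritic cells, where high concentrations can stimulate a clone that ignores the same reagent on plastic. Your wells contain immobilized tetramer and purified T cells. There are no dendritic cells to take up the reagent, so you are measuring direct recognition, and your matched control is flat over the whole range.

Use the no-tetramer wells as background and fit the replicate counts to response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h describes the slope. Give the EC50 with its confidence interval. Label it as a coating concentration, because you have not measured how much protein stuck to the well.

Show the 6-FP points on the same axes without assigning them an EC50. You can state that the clone responds specifically to plate-bound MR1/5-OP-RU relative to MR1/6-FP across the tested range. That conclusion needs no additional experiments with presenting cells.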